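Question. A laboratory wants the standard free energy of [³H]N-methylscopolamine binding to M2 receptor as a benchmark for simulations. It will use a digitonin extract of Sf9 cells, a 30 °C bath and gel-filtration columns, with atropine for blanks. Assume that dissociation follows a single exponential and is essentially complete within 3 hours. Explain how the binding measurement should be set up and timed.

Model answer. A free energy describes a system at rest, but the only kinetic information offered concerns one reaction within it. When a binding partner can pass slowly between states, ligand exchange may be fast while the proportions of those states are far from final. A constant measured in that interval has no simple thermodynamic meaning.

Here the dissociation data invite a 3-hour incubation. It is a particular property of this preparation, not deducible from those data, that binding passes through a maximum at about 20 minutes and takes hours to come down. The sites appear to be redistributing toward lower affinity. An early reading overstates binding, and any resulting underestimate of Kd makes the free energy too favorable, so that an accurate simulation might be rejected.

The incubation should last about 15 hours. This lies within the period, from 9 to 21 hours, when binding holds at a nonzero value, as it would not if the receptor were continually being inactivated. The laboratory should first confirm that window with time courses at roughly 1, 10 and 100 nM. It should then measure a separate, full saturation curve at 15 hours, subtract the atropine blanks, and check that the time-course endpoints lie on it. The Kd from that curve, expected to be near 10 nM, is the one to enter in ΔG° = RT ln(Kd/1 M).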